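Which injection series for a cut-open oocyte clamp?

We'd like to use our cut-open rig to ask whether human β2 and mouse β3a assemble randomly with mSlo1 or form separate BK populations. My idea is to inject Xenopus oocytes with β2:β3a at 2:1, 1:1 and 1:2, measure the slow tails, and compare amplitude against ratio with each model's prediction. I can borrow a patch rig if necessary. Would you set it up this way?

Inject β3a in 4- to 24-fold excess, and fit the effective subunit ratio before comparing models. Whichever amplifier you use, human β2 has approximately a sixfold edge over mouse β3a per unit of cRNA in oocytes, so your series would yield mostly β2 throughout.

Use β2:β3a at 1:4, 1:8, 1:12 and 1:24, with β2:α at 1:1 by weight and no change of stocks or oocyte batch. Tail amplitude against injected ratio won't separate your models, so follow trypsin removal of inactivation in inside-out patches. Get the digestion time constants from single-subunit controls.

In each model, write the β2 fraction as p = sQ2/(sQ2 + Q3), with Q2 and Q3 the β2 and β3a amounts injected. Fit all ratios simultaneously, allowing just one value of the advantage s.

Why should β3a lose out when it does well alone? Its translation may be limited, or β2 may assemble with α more readily. Those are only possibilities, and the procedure is the same under either. Borrow the patch rig and run the β3a-rich series.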